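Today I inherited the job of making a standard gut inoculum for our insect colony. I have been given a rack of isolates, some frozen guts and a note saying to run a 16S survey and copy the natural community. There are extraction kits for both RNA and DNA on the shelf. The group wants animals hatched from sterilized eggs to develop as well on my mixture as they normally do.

What must my survey estimate? I will be pipetting cells, so I need something close to cell proportions. RNA appeals because dead bacteria contribute less, but ribosome numbers shift with species and growth. I could overdose the commonest strain or pick the wrong leader entirely. Even with the right members, that could kill more insects than leaving them sterile.

I will therefore bead-beat replicate gut pools and sequence their DNA. After matching abundant genera to isolates, I will calculate each share as its mean abundance over the selected members' sum. If that lifts the leader well beyond its natural range, I need more members. I will grow each separately, equalize viable counts in nutrient-free buffer and combine by share, taking the dose from plate counts of the colony's food.

I cannot assume success, since the evidence is sparse and other groups' results are mixed. I will compare survival and weight, dish by dish, with germ-free and naturally colonized animals, then plate survivors' guts. My first adjustment, if needed, will be less of the dominant strain.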